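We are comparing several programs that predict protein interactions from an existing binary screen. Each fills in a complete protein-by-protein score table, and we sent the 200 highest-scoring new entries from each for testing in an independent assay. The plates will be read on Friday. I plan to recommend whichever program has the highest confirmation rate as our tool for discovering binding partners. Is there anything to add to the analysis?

Yes, count how many entries in each list pair a protein with itself. Self-interactions are far denser than interactions between different proteins, and they really do confirm, so a program favoring them can win your assay while discovering almost no partners. Report positives/(positives + negatives) separately for self-pairs and other pairs, with counts and confidence intervals. Base your recommendation on the second group. If a program has few tested pairs there, remove its self-pairs, take a new top 200, and test those before judging its ability to find partners.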